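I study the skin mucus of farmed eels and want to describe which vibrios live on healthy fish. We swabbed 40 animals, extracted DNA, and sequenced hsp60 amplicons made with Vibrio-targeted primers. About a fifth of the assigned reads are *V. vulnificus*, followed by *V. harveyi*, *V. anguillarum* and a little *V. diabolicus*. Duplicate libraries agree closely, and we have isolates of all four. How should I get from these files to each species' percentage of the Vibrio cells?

Vibrio species yield unequal numbers of hsp60 reads per cell, and *V. vulnificus* and *V. cholerae* are likely to come out too high. Your fifth of the reads may represent around a tenth of the cells, while *V. diabolicus* may be several times commoner than it looks. Duplicates share this distortion, so their agreement cannot expose it.

Both inflated species have an hsp60 copy on each of their two chromosomes. That may contribute, but primer affinity may too, so simply halving their reads will not calibrate the data. Proceed as follows.

1. Assemble a reference from genome-derived hsp60 sequences trimmed to your amplicon. Include and label both copies where present.
2. Discard off-target reads, which can outnumber the useful ones. Start by requiring 90% identity to a Vibrio reference, because looser cutoffs can admit *Photobacterium*.
3. Classify what remains, adding the two copies together within each species.
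4. Prepare even and uneven mixtures of counted cells from your isolates. Give them the same extraction, PCR and analysis as the swabs.
5. Use the even mixture to find each species' efficiency, e = read share / cell share.
6. Convert each swab's read shares r to cell shares with p_i = (r_i/e_i) / Σ(r_j/e_j), summing over all species. For any you could not calibrate, try a range of efficiencies and report the interval.
7. Apply that conversion to the uneven mixtures. How far it misses their known composition indicates your uncertainty.
8. Measure total Vibrio by qPCR, since sparsely colonized fish will give few usable reads.

The rough sizes above have little evidence behind them and are unverified in field material such as mucus. Different primers, strains, cycling conditions or neighboring species could alter or even reverse them. If you must report before calibrating, give percentages of reads and state that the *V. vulnificus* figure probably exceeds its share of cells.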